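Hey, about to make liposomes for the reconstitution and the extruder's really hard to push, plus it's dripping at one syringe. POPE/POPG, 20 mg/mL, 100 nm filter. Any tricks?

The lipid is probably too cold, since POPE's transition is around 25 °C, and the back pressure is forcing a leak. Stop pushing before you crack a syringe.

1. Reassemble with a fresh filter and wetted supports, check the O-rings, and snug the needle fitting. If buffer alone drips, replace the leaking seal or syringe.
2. Warm the lipid and assembled extruder to 37 to 40 °C for ten minutes, and keep them there.
3. If it's still stiff, dilute to 10 mg/mL, freeze and thaw five times, and pass through 400 nm first to break up large vesicles.
4. Finish with 11 to 21 slow passes at 100 nm, collecting from the opposite syringe.

Leave out calcium and magnesium until afterward if possible, because they aggregate PG-containing vesicles.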